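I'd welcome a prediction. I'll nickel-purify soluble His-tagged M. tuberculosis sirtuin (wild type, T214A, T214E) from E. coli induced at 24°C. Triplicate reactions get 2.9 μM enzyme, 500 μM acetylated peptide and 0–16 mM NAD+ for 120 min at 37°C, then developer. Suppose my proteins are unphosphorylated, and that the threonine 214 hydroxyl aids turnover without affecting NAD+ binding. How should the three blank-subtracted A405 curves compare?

All three curves should rise from about zero and level off as NAD+ increases. Wild type should reach the highest plateau, with T214A and T214E both lower, and all three should reach half of their own maximum at roughly the same NAD+ concentration.

A405 reports how much peptide was deacetylated during the incubation. With equal enzyme, and provided the peptide is not close to being used up, the plateau tracks turnover. Alanine removes the hydroxyl, and glutamate replaces it with a longer, negatively charged side chain, so both mutants lose the help you are supposing it gives. Your unphosphorylated wild type keeps it. Since NAD+ binding is unaffected, adding more cannot close the gap, even at 16 mM. You should therefore see a lower apparent Vmax with a broadly similar apparent Km, although Km can shift somewhat because it also depends on catalytic steps.

Could the substitutions simply wreck the fold? That would require a single change to destabilize most of the protein while still letting it purify in soluble form. It is possible, but gross misfolding in E. coli more often shows up as insoluble or degraded protein and a poor yield. Any inactive fraction would also just lower the mutant plateaus further, so it would not alter the predicted ranking against wild type.

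Your assumptions do not fix the size of the drop or the order of the two mutants. T214E could be the lower one if the site tolerates extra bulk or charge poorly, but the two could equally lie close together. T214A should not be expected to match wild type merely because neither carries a phosphate, since it is the missing hydroxyl that matters here. Plotted together, the mutant curves should look like vertically scaled-down copies of the wild-type curve.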